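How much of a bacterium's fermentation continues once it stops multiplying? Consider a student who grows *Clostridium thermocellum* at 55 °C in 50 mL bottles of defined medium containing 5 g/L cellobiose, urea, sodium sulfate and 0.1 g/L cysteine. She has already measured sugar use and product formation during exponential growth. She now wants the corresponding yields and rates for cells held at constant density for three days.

Measurements on starved cells reveal their fermentative capacity only if catabolism can do without the missing nutrient. Nitrogen fails this test in *C. thermocellum*. Without urea, growth stops, but fermentation fades after about 24 hours and leaves roughly half the sugar. One unproven explanation is that ammonium activates pyruvate phosphate dikinase and malic enzyme.

The student should therefore keep the urea and restrict sulfur. She omits sodium sulfate and lowers cysteine, itself a sulfur source, to 0.01 g/L. She should neither eliminate cysteine nor substitute sulfide, which also supplies sulfur. Bulk magnesium or ammonium sulfate is replaced with the chloride, while trace metals, phosphate, vitamins and sugar stay unchanged. With so little reductant, thorough deoxygenation is essential.

She washes growing cells anaerobically and resuspends them at OD600 0.6 to 0.7. Residual sulfur permits about one doubling, and much more suggests carryover. Frequent readings locate the start of the plateau, which becomes time zero. A complete-medium control should reach an OD of about 2.5 to 3. A sulfur-limited control without sugar reveals products from glycogen and should make no more than about 0.2 mM acetate.

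From time zero she measures cellobiose, glucose, ethanol, acetate and lactate, which becomes a major product under these conditions. Because some sugar is merely split and released, she calculates in moles:

Fermented cellobiose = cellobiose consumed − ½ × glucose released

Yield = product formed ÷ fermented cellobiose

Specific rate = amount fermented or formed per liter ÷ (biomass concentration × elapsed time)

Rates fall quickly at 55 °C and more slowly at 45 to 50 °C, so she reports them by interval, as values for sulfur-limited cells.

These concentrations rest on limited evidence. A pilot should confirm that sugar keeps falling and products keep rising beyond the first day at constant OD. If little cellobiose remains at the plateau, she should supply more.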